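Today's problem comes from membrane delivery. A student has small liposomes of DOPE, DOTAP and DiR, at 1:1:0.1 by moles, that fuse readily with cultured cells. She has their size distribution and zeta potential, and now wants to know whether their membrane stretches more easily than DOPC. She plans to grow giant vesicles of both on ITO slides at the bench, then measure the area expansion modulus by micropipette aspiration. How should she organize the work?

Aspiration needs a vesicle with a single bilayer, and to get one from this mixture she should swell it near 3 °C. At the bench she can expect good DOPC vesicles and essentially nothing usable from the other film.

You learned to swell above the chain-melting temperature, and her lipids are certainly fluid. But swelling also needs bilayers that can separate. DOPE/DOTAP alone is lamellar over a wide range. Add about 5 mol% dye, and the layers can become connected by 20 °C, with inverted micellar structures at 37 °C. If she blames the charge and tries only plasma cleaning and a stronger field, she will get at best a few multivesicular objects.

Here is the procedure. Clean the ITO slides in nitrogen plasma. Spread about 15 µL of lipid at roughly 1 mg/mL in chloroform, and dry it under vacuum for 15 minutes. Assemble with a 1 mm spacer and fill with 150 mM sucrose. Now underline this: hold the chamber at 3 ± 1 °C throughout three hours of swelling. Over successive cold runs, step the AC amplitude above the DOPC setting. Watch diameter as well as yield, because colder swelling with stronger, faster fields may give smaller vesicles.

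Next, coat the observation glass with 1 mg/mL avidin for 10 minutes and rinse, to limit sticking. Transfer into osmotically matched glucose, wait 30 minutes at 20 °C, and choose only vesicles that have sunk. If none have, check the real chamber temperature first. Brighter fluid patches and an absence of flickering are no grounds for rejection.

She can then aspirate both kinds at room temperature and compare the slopes of tension against relative area change at high tension.

Remember that 3 °C is a working value, and the structural explanation is inferred. She can check the benefit by changing only the swelling temperature.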